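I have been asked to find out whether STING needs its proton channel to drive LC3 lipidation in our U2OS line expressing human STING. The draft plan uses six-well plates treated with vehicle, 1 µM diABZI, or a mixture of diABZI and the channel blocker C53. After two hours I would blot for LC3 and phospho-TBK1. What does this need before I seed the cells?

The mixture is the weak point. In U2OS cells, C53 given with diABZI strands STING in puncta before it gets to the Golgi, and TBK1 can be phosphorylated regardless. Most LC3 puncta form on vesicles that STING enters beyond the Golgi. I could therefore see no lipidation and a reassuring phospho-TBK1 band without having isolated the channel at all.

I need a well that gets diABZI first and C53 60 minutes later, with harvest still two hours after the agonist. That lets STING arrive before I interfere. I cannot leave the addition until two hours, when C53 no longer undoes lipidation.

Not every lab sees the same trafficking block, so I will look at our line at our dose. I will prepare coverslips with diABZI only, C53 only, the mixture and the staggered additions, fix them across 0–120 minutes, and stain STING with GM130.

The staggered well will be my real test, and I will count it in favour of channel dependence only if lipidation falls while STING enters and exits the Golgi.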